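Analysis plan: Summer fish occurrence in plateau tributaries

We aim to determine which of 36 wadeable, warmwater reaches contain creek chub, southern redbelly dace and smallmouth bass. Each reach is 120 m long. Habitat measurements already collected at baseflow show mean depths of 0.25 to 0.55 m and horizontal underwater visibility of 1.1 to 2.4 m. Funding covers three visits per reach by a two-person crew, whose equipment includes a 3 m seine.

The primary data will be snorkel detections, including in our haziest reaches, provided visibility exceeds 1 m. Assigning those reaches to seining would probably increase false absences, because seines also lose effectiveness as clarity declines and gain nothing from depth. For these fishes, snorkeling commonly produces about two to three times the detections.

Observers will move upstream in lanes at about 2 m per minute in good daylight, recording clarity, depth, velocity and temperature at every visit. Capture will substitute when visibility is below 1 m, water is too shallow, or specimens are required. Because supporting evidence is narrow, twelve reaches will also be seined after snorkeling.

Our occupancy model will express logit detection as a function of species, method, the four covariates and depth squared. Method will interact with species, clarity and the depth terms.

For each species and method, we will report per-visit detection p and the miss probability (1 − p)³, with intervals, assuming independent visits. Species still likely to be missed will receive extra visits or another method. Conclusions will not extend to bottom-dwelling fishes, larger seines or electrofishing.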